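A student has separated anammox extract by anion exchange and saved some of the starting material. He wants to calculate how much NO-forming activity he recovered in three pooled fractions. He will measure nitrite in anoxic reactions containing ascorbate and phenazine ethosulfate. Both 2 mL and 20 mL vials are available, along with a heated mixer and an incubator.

**1. How do the activity data arise?**

They arise as the mediator carries electrons from ascorbate to the enzyme, which converts nitrite to NO. Dilute preparations consume only around a micromolar per minute, so he needs two to four hours of readings. Accumulating NO probably slows the enzyme.

**2. Which vials should he choose, and should he mix them during incubation?**

He should seal 0.3 mL reactions in the 20 mL vials and leave them undisturbed at 30 °C, away from light. The extra gas volume helps, and diffusion should suffice across about a millimeter of liquid. Continuous mixing sounds better still, but it can decrease activity, so a weak pool might appear empty. This effect is neither well studied nor explained. He should use the mixer only if his own blank-corrected replicates run faster with it than without it.

**3. How does he calculate recovery?**

He subtracts the blank from each linear consumption rate and multiplies by reaction volume. He then scales each aliquot to its whole pool, sums the pools, and divides by the total activity loaded, also measured without agitation.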